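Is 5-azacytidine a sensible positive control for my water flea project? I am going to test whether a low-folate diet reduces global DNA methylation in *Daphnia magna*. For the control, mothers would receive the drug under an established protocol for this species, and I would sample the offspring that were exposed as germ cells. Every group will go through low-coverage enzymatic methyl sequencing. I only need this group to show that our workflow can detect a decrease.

Your numbers will come from counting methylated and unmethylated cytosine calls in DNA from each pool of animals. 5-azacytidine can shift that ratio because it is incorporated into DNA and traps methyltransferases, leaving newly copied DNA short of methylation. A useful positive control needs that shift to be large in the animals you sample.

In some invertebrates it isn't. Early *Owenia* and *Nematostella* embryos are damaged by cytidine analogs while keeping most of their methylation, so people starting with a new species or stage should compare compounds and never rely on deformities.

You, however, are sampling *Daphnia magna* exposed as germ cells, where this drug lowers methylation roughly tenfold. You are also reading methylation itself, and drawing no conclusions about expression or development from that group. The ordinary procedure fits:

1. Follow the established concentration and timing, with a matched solvent group on the same food.

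2. Raise independent replicate cultures, and collect the generation exposed as germ cells, since that is the one your expectation applies to. Match ages across groups.

3. Note survival and brood size as usual, so that you collect enough animals for DNA.

4. Extract and prepare the drug, solvent and diet samples together. Include unmethylated and methylated spike-ins, which matter because *Daphnia* methylation is low and conversion errors can make up much of the signal.

5. For each replicate, divide methylated CpG calls by all CpG calls. Give the drop from the solvent group in percentage points and as a share of the solvent value.

6. Confirm that the drug group falls clearly. If it doesn't, inspect the conversion controls and drug preparation before interpreting the diet groups. Set replication for the diet comparison separately, since that effect could be much smaller.

You have no need to screen alternative inhibitors. Keep 5-azacytidine as your positive control.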